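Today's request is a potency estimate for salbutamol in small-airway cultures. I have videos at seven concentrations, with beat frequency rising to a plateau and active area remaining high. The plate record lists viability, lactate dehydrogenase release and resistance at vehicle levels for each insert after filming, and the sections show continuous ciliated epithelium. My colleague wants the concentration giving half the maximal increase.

Can I believe faster beating at the highest doses? I would doubt it if those doses had killed cells, because dying cultures can yield misleading frequency and active area from the same image fluctuations. Here, independent assays and histology show healthy tissue throughout, so I can treat the increase as stimulation. I will use our routine area threshold, confirm beating by eye, average fields per insert and normalize to matched vehicle. Then I will fit a sigmoid curve to all seven concentrations and report its midpoint with a confidence interval.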